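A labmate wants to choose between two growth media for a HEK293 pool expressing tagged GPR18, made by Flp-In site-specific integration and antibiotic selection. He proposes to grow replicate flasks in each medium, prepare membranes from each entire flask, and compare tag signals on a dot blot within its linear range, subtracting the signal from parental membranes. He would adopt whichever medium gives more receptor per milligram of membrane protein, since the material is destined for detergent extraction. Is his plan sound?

Yes, it is. HEK293 Flp-In pools do carry very uneven amounts of GPR18, with none detectable in some cells. That makes a bulk signal misleading when someone uses it to say how many cells express the receptor or how much each one holds.

His cells, however, will all become mixed membranes for extraction. A given quantity of receptor counts equally toward his yield whether it comes from a few cells or from many, and the blot measures that yield. He should run the comparison as proposed and take the medium with more signal per milligram.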